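A reverse transcriptase that jumps from its starting template to a second, acceptor template makes DNA of predictable length. Yet jumps to another copy of the starting template can give the same length, so the gel band overstates acceptor switching. Whenever a reaction makes several products, one position may hold more than one.

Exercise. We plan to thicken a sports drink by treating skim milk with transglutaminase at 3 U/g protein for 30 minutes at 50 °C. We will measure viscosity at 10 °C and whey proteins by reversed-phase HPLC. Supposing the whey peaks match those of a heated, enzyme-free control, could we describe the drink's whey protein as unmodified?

Solution. Retention time alone identifies the whey proteins, as length identified the DNA, so anything new arriving at that time is credited to them. Here the newcomers are cross-linked proteins, which probably elute beneath the whey peaks. Their signal could cancel a real loss, and we would call modified protein intact.

After transglutaminase treatment, whey peaks can even grow while the monomers decline, so matching areas cannot support the claim without a different separation principle. Treat milk with 0, 1, 2 and 3 U/g, heating all portions identically, and run them on non-reducing SDS-PAGE using a 4–20% gradient gel and milk protein standards. Whey monomer bands that fade with dose indicate modification, whatever the chromatogram shows. Make the claim only if calibrated densitometry excludes a meaningful loss.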